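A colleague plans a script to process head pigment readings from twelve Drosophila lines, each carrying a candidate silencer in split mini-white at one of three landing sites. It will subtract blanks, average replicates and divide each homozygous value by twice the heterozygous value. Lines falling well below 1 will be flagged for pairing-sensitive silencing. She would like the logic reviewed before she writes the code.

Dividing by twice the heterozygous value assumes that two copies double the pigment, which can hide silencing. At some landing sites, this reporter without any fragment gains severalfold to about tenfold in homozygotes.

Collect age- and sex-matched readings for the empty reporter at all three sites. Have the script match controls by site and compute `(test_het / test_hom) / (empty_het / empty_hom)` from blank-corrected values. Results near 1 indicate little or no pairing-sensitive silencing, while higher ones support it. Print all four inputs, and leave the score blank whenever the matching control is missing.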